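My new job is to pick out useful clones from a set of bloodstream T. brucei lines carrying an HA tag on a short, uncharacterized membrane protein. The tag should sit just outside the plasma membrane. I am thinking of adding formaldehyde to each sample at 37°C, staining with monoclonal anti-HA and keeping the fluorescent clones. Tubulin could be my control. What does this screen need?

Above all, it needs a fixation that won't make good clones look empty. My tag may lie beneath the VSG coat, and direct warm fixation leaves some proteins there undetectable, Triton or no Triton. That is established for GPI-PLC and ISG-70 with polyclonals. A monoclonal against a tag could differ, but I can't assume it escapes. Tubulin would stain in permeabilized cells regardless, so it would only reassure me falsely.

I'll therefore dilute each sample at once with five volumes of ice-cold buffer, spin for 2 minutes at 11,000 g and 4°C, and resuspend on ice. An equal volume of cold 6% paraformaldehyde goes in next, for 10 minutes at 0°C. As some of the protein could be internal, duplicate wells will get 0.1% Triton during blocking and primary incubation.

ISG-70 will be my positive control, and the untagged parent will show anti-HA background. Warm fixation would have to preserve the HA signal in a split sample before I trusted it. I'm choosing the clones from cold-fixed cells.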